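Dear Mira,

A botanist would naturally assume that leaf hairs left pale by a brief Toluidine Blue stain lack pectin. Yet gently detached hairs colour well given an hour, while vortexed ones need only minutes, probably because damage lets the dye in. A weak signal can reflect how well something is sealed. Now to your plan.

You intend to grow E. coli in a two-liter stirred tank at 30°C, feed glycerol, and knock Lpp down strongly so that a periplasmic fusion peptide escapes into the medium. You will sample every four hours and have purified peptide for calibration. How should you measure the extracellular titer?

Your product must cross a membrane, and whatever stays wrapped in one can escape a mild extraction. These cells shed outer membrane vesicles, which probably shelter peptide as the undamaged hair shelters pectin. Acid is your brief stain: acidifying, clarifying and running reversed-phase HPLC can miss nearly everything, making a productive tank look barren. Spiked standard still gives clear peaks, being free already, and microtiter samples can assay correctly too.

Waiting helps the botanist, but isn't a known cure here, so use detergent. Pellet the cells and keep the supernatant unfiltered and unacidified. Heat it in SDS sample buffer, run several dilutions on a Tricine gel beside a peptide dilution series, and quantify the intact Coomassie band within the linear range. Adopt HPLC only when it matches the gel on early, middle and late reactor samples.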